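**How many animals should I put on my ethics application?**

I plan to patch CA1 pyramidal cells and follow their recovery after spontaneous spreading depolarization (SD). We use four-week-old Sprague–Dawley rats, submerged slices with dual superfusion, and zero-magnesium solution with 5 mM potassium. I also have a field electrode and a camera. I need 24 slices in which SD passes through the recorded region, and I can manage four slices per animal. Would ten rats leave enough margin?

**Best answer**

Ten rats could easily leave you with no usable recordings. Under those conditions, rat slices mostly produce seizure-like events (SLEs), in perhaps 50–90% of cases, while SD is rare or absent. Younger rats won't fix that.

Settle the preparation first. For patching during spontaneous SD, apply for mice and keep your dual superfusion. If rats are essential, evoke SD with focal potassium or make SLEs your outcome. A true interface chamber also supports rat SD, but it is awkward for patching.

Then use this formula, rounding up:

Animals = required slices ÷ (SD probability × fraction reaching your site × slices per animal).

For mice, take the probability as about 0.8 with dual superfusion or 0.2 with top flow only. SD usually starts in CA3, and roughly half of the waves get to CA1. Patching in CA3 therefore needs 24 ÷ (0.8 × 1 × 4), or eight mice. Staying in CA1 needs fifteen, and CA1 with top flow alone needs sixty. Add your usual allowance for lost cells.

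Those probabilities assume horizontal 350 μm slices, 32°C, 5–7 mL/min and an hour of exposure. Keep the field electrode in CA3 and don't quit early, as the first event typically takes about 35 minutes.

Count SD by its DC shift and optical wave, because the opening bursts look like an SLE. Look for roughly −3 mV and a 13–18% transmission increase advancing at 3–4 mm/min. Mouse SLEs are bursts above 1 Hz for about 40 seconds, with roughly −0.7 mV and a nearly simultaneous 2–4% increase across subfields. Choose thresholds from your own recordings, and tally both events for each slice.

Finally, request pilot animals, since these rates have a thin evidence base and strain may matter. Should you pilot rats, include mice to prove the rig works. Seeing no SD in n slices puts the 95% upper limit near 3/n, or higher when slices from one animal behave alike.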